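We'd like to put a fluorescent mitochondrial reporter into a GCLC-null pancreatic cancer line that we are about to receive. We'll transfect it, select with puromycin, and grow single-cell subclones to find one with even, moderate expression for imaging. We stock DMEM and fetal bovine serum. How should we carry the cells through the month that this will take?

Reply: Although the aim is imaging, this means recloning cells that lack a basic metabolite. Support that seems logical, or that suffices for a few days in a flask, may not get an isolated cell to a colony. The losses are then easily blamed on whatever else was new.

You might blame puromycin or a toxic reporter when the real trouble is life without glutathione. The usual guess would be to block ferroptosis, but these cells can die predominantly by apoptosis, and vitamin E then does nothing for them. Glutathione ethyl ester is also unproven, as even 3 mM can leave them depleted.

From thawing onwards, give them 3 mM reduced glutathione together with 100 µM β-mercaptoethanol. Weigh out 0.92 mg of glutathione per mL of medium and dissolve it fresh. Renewing the medium every two or three days is sensible, though untested. Expect slower subclones than the parental line would give.

Not every lab sees the same behaviour, so before transfecting, plate about 2,000 cells per 60 mm dish with the pair, with glutathione only, and with vitamin E. Wait until days 10 and 17 to judge, because glutathione only can pass at four days and still yield almost no colonies.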